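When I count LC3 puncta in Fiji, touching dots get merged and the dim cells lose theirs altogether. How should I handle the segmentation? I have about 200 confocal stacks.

I'd detect puncta as local maxima rather than by global threshold, which is the likely cause of both problems: one cutoff fuses bright neighbors and misses dim cells.

Outline the cells first, using Cellpose or manual ROIs. Then apply a difference of Gaussians to remove diffuse LC3, starting with sigmas of 1 and 3 pixels in 32-bit, and run Find Maxima. Touching dots count separately as long as each has a peak. For dim cells, set prominence per cell, starting at about five times the noise in its filtered, puncta-free cytoplasm. If you need areas, use the maxima as seeds for MorphoLibJ's marker-controlled watershed.

Maximum projections are fine for flat cells, but they merge dots at different depths. Scroll through a few clumps, and if they separate in z, use TrackMate's LoG detector in 3D with a diameter near 0.5 to 0.7 µm. If they're unresolved even in single slices, report punctate area per cell instead. For dim cells that still fail, try ilastik.

Tune on about ten stacks, including dim, fed and bafilomycin-treated cells if you have them, and compare against blinded hand counts. Then fix the settings and batch all 200 with a macro that saves overlays. Finally, plot counts against cell brightness within each condition, since a strong trend suggests remaining bias.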